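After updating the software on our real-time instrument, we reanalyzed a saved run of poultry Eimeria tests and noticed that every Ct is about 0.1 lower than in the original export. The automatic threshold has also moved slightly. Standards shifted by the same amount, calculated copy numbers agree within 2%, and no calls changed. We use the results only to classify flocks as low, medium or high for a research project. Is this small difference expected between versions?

Yes, a shift that small is unsurprising after a software update, and nothing here suggests a problem. Versions can differ slightly in how they subtract the baseline and place the automatic threshold. A slightly lower threshold means that every curve crosses it a little earlier, which fits the uniform change you saw.

On its own, 0.1 cycle corresponds to about a 7% difference in template, but your standards moved with the samples, so it cancels out in the copy numbers. The remaining 2% is smaller than ordinary pipetting variation, and far smaller than the variation between fecal or litter samples from one flock. Only a flock sitting almost exactly on a category boundary could change class, and that could happen just as easily on a repeat run.

You can keep your existing results and carry on with the new version, without rerunning samples or revalidating the assay. A little housekeeping will cover it:

- Keep the original exports and raw run files, and save any reanalysis under a new name, since files saved in a newer version may not open in the older one.
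- Note the update date and both version numbers, along with the comparison you just made. That is a useful record if a reviewer asks.
- Keep classifying flocks by copy number from each run's standards. If you ever import a stored standard curve, reanalyze it in the new version first so that it matches the samples.

If you later want to compare raw Cts across the whole project, analyze all the runs in one version with the same baseline settings and a fixed threshold for each assay, placed in the exponential part of the curves. For your low, medium and high categories, the automatic setting is doing the job.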